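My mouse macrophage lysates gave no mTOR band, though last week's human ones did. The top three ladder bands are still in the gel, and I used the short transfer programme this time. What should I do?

Repeat the blot with a longer transfer. mTOR is about 289 kDa, so if the top ladder bands stayed in the gel, it almost certainly did too. The change of species is unlikely to matter, as the common antibodies recognise both.

Run 20 to 30 µg per lane on a 6% or 3 to 8% Tris-acetate gel. Wet transfer to 0.45 µm PVDF overnight at 30 V in the cold, or for two hours at 100 V with an ice pack, using 10% methanol and up to 0.05% SDS to help large proteins move. Last week's programme is also a good choice, since it worked. If you only have a rapid system, use its high molecular weight setting.

Before blocking, check that the top markers have crossed and that Ponceau shows protein near the top of the membrane. If you still have the old gel, unfixed and moist, you can try transferring it again onto a fresh membrane, though a new run will be better for quantification.

Include a lane of last week's human lysate. If that works and the mouse lanes stay blank despite good transfer, check the antibody's species reactivity and make fresh lysate with protease inhibitors, since macrophages are rich in proteases.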